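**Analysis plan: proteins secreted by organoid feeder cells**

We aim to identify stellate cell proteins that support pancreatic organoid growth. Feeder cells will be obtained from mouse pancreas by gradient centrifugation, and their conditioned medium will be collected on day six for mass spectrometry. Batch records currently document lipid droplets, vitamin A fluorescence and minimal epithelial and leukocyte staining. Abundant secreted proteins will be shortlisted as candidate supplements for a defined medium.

Attribution to stellate cells will require a mesothelial measurement, because mesothelium passes these batch checks and also secretes proteins. Sparse evidence puts its possible share near one-third.

At medium collection, we will count GPM6A-positive mesothelium and SCA1-positive fibroblasts among all nucleated cells, and assay Msln and Upk1b against Dpt by qPCR. Mixed batches will be sorted for SCA1-positive, retinoid-positive cells negative for F4/80, CD31 and CD45. Fresh medium will be collected once retesting shows mesothelial depletion with Dpt retained. Proteins from mixed batches will be reported as having an uncertain source.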